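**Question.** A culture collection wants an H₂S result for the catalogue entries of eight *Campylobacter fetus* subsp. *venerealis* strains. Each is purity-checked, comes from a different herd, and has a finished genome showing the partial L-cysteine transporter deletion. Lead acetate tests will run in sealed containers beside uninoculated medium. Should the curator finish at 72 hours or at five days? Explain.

**Model answer.** Contamination is the obvious concern, but pure stocks, sealed containers and the blank cover it.

A subtler issue is that stopping early can record a delayed product as a missing one. Tobacco relatives making the bioplastic PHB can seem unproductive when harvested at peak reporter expression, probably because polymer builds up slowly. Similarly, about a fifth of biovar intermedius isolates are negative at 72 hours, so unknown isolates need a five-day reading and transporter PCR if still negative.

That error requires a strain capable of responding late. All eight carry the deletion characteristic of the non-producing biovar venerealis, so there is no slow intermedius among them to miss. The curator should incubate microaerobically at 37 °C, finish at 72 hours, and record the result with its method and time.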